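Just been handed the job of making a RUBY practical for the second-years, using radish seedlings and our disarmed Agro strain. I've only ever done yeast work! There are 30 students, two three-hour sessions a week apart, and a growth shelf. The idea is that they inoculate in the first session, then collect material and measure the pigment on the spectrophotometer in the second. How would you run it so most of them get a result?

I'd have pairs vacuum infiltrate ten five-day-old seedlings with RUBY and ten with empty vector. Choose a white, green-stemmed radish, since red anthocyanins overlap the pigment's absorbance.

Grow the Agro beforehand at 28 °C, then resuspend to OD600 0.5 in 10 mM MES (pH 5.6), 10 mM MgCl2 and 200 µM acetosyringone for two hours. Students can pull a vacuum on cotyledons in a stoppered syringe until they look water-soaked. Keep seedlings humid at 22 °C, dark for the first night.

In session two, grind 100 mg of the reddest tissue in 1.5 mL water, spin, and read A538 minus A600 against controls. Autoclave the waste.

Pilot it once with two or three varieties, and freeze the red cotyledons as spares for unlucky pairs.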